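Reciprocal pull-downs are meant to confirm that two proteins share a complex: capture either, and the other should follow. In membrane complexes, real partners often pass in only one direction, perhaps because a capture tag is hidden. Insisting on both directions throws out genuine subunits.

Pruning a gene-function vocabulary is meant to leave only what applies to plants. Cutting each non-plant term with all its descendants also cuts real plant processes that sit under animal-centred headings. What I take from both is that failing a rigid test may only mean being an unusual positive.

That bears on my reversion experiment.

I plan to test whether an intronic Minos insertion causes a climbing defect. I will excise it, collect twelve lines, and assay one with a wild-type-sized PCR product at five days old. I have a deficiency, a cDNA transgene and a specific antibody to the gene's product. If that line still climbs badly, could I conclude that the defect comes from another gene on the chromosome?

I would be allowing a line to count as mutant only if its band changed. That is my version of the two-way requirement or the forbidden heading. A damaged gene with a normal band would be filed as repaired, and I would wrongly clear it of causing the defect. Unlike a lost subunit, this reject would become my key control.

Complete Minos excision with intact exons can still leave no detectable protein. The suspected cause is a small regulatory change in an intron, although the evidence is limited.

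So I will stain all twelve lines first, with wild-type and null controls. Only a line with normal protein is a fair test of reversion. For any faint line, I will test complementation over the deficiency and rescue by the cDNA. Then I will sequence the whole locus, including introns, against the parental chromosome.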